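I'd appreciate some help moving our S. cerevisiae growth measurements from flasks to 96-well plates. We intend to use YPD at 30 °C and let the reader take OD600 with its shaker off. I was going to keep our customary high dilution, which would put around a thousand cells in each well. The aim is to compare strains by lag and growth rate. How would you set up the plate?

I would seed much more heavily. Your dilution suits an agitated flask, but in a resting well it produces individual microcolonies within a day, and replicate curves fail to match. This happens even though sampling a thousand cells introduces only about 3% error. Where the colonies sit is the leading explanation, but the cause is unsettled. With a denser start, the floor fills evenly and the curves repeat very well.

1. Measure log-phase cultures in a cuvette spectrophotometer.
2. Dilute each to an OD600 of about 0.01. A culture at 0.8 would need 125 µL made up to 10 mL with YPD.
3. Load 200 µL per well. Using less brings clumping and extra variation, even at the right density.
4. Keep the shaker off and read at 30-minute intervals.

As plates are new to you, include 0.005 and 0.02 on the first run, with four or more wells at each density. Look underneath the next day, and standardize on the lowest density that gives you a lawn and superimposable curves.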